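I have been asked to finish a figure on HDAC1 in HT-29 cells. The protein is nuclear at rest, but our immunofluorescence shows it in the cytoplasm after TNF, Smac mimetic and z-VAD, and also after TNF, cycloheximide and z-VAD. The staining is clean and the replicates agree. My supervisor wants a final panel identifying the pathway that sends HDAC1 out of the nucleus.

Before I pick a pathway, I need to know whether HDAC1 leaves alone. One cocktail could release it selectively while the other releases many proteins, and my pictures would look the same. Their sharing TNF and z-VAD settles nothing.

HDAC2 is a sensible comparator because it is a nuclear paralog of similar size. A histone could stay put even in a leaky nucleus. I will image both HDACs under each cocktail, matching cells, labeling and times, starting well before rupture. From background-subtracted, integrated cytoplasmic (C) and nuclear (N) intensities, I will calculate C/(C+N), judge shifts against untreated replicate variation, and confirm by fractionation.

Each cocktail gets its own verdict. If only HDAC1 moves, release is selective relative to HDAC2. If both move, it is not specific to HDAC1. These two share complexes and might be regulated together, so I will also stain an unrelated soluble nuclear protein.

Only where release is selective will I try single ingredients, then inhibitors and knockdowns. Until then, my legend will say that specificity is untested.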